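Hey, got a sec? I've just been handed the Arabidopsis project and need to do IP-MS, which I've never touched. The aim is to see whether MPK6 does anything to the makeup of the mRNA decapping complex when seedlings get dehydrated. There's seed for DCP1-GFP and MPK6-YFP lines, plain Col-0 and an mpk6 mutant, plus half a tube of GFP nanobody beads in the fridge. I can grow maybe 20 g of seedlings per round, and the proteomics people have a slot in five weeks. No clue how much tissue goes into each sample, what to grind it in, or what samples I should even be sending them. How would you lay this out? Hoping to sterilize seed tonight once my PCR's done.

Sterilize MPK6-YFP, DCP1-GFP and Col-0 tonight. Your beads bind both tags. MPK6-YFP captures the complexes the kinase is holding, while DCP1-GFP averages over the whole pool and can hide a change in that fraction.

1. Stratify for three days, then grow for 10 to 12 days on half-strength MS over mesh. Sow a second MPK6-YFP and Col-0 round two weeks later.
2. Prepare DCP1-GFP and Col-0, untreated and air-dried for 30 minutes, in triplicate. That's twelve 1.5 g samples, flash frozen. Use the remaining 2 g to pilot MPK6-YFP by western or trial MS, since it may bind too briefly to recover DCP1.
3. If DCP1 exceeds Col-0 background, use round two for MPK6-YFP in both conditions and Col-0 pooled across conditions, in triplicate at 2 g each.
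4. Grind in liquid nitrogen and add 2 mL per gram of 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol and 0.5% NP-40 with protease and phosphatase inhibitors.
5. Spin, bind to 25 µL beads for two hours cold, and wash four times, finishing without detergent. Check you have 600 µL slurry.
6. Submit beads for label-free quantification, including DCP1 phosphorylation. Compare DCP2, DCP5 and VCS per DCP1 for each bait, and DCP1 per MPK6 to separate altered makeup from less binding.

This tests dehydration. Proving MPK6 dependence needs DCP1-GFP in mpk6, which takes months, so start that cross alongside.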